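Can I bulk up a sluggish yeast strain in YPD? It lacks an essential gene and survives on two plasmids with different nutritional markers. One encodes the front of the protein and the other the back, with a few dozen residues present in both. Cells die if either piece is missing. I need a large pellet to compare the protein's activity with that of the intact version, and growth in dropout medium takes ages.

Those residues present in both pieces are what matters here. Their shared DNA gives recombination a way to restore the intact gene, after which a cell can live on one plasmid. Survival therefore does not guarantee that your protein is still split. Restored cells grow faster and pull your measurement towards wild type, so you would underestimate the defect.

Stay in medium that selects for both markers, from the maintenance plate through every starter to the harvest flask. Make no exception for the last night, because full-length protein can appear that quickly. Continuous selection can keep it undetectable, probably by stopping recombinants that have lost a marker.

To get your pellet, use a larger volume, allow enough time and harvest in log phase. Grow the intact control with both markers in the same medium.

The overnight timescale rests on limited observation, and some recombinants could retain both markers, so check for yourself. Immunoblot each preparation alongside the control, using antibodies that recognise both pieces, and reject any that contains full-length protein.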